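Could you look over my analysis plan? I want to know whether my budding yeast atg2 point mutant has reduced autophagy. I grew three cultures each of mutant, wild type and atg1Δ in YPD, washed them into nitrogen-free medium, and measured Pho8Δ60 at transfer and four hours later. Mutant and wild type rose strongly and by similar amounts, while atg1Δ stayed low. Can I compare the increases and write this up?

Yes, go ahead with the ordinary comparison. Similar Pho8Δ60 readings can mislead when cells are multiplying quickly in rich medium, because growth dilutes the activated enzyme and can hide constitutive autophagy. That situation calls for 4–8 hours in 200 mM hydroxyurea. Your cells spent the measurement period without nitrogen, where they barely divide, so the signal was already free to accumulate. Adding the drug would only add stress.

First, normalize each activity to protein and make sure the reactions were within their linear range. Next, subtract each culture's value at transfer from its four-hour value. Use the mean change in atg1Δ to correct for any increase unrelated to autophagy:

Relative activity = (mutant increase − atg1Δ increase) / (wild-type increase − atg1Δ increase).

Plot the individual cultures and give a confidence interval for the strain difference. If it excludes a loss large enough to matter, report that the mutant has no appreciable defect in bulk autophagy after four hours of nitrogen starvation. Keep the claim to that condition, and remember that three replicates may miss a subtle impairment.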